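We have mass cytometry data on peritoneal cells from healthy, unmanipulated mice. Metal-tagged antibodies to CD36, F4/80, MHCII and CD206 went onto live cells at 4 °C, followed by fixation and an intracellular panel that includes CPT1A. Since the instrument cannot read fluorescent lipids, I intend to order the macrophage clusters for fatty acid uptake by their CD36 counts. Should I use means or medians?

Either could order them backwards. Naive MHCII+CD206+ macrophages display less CD36 in the cold than F4/80-high residents, yet take up more BODIPY C16. MHCII-high cells gain surface CD36 within 20 minutes at 37 °C, which chilled labeling misses on any instrument.

Base your prediction on CPT1A, adding Cd36/Pparg transcripts if available. Confirm it on a fluorescence cytometer by giving fresh cells 5 µM BODIPY C16 and 5 nM TMRM in RPMI with 0.5 mM BSA for 20 minutes at 37 °C. Within each mouse, expect higher uptake and mitochondrial potential in the MHCII+CD206+ population.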